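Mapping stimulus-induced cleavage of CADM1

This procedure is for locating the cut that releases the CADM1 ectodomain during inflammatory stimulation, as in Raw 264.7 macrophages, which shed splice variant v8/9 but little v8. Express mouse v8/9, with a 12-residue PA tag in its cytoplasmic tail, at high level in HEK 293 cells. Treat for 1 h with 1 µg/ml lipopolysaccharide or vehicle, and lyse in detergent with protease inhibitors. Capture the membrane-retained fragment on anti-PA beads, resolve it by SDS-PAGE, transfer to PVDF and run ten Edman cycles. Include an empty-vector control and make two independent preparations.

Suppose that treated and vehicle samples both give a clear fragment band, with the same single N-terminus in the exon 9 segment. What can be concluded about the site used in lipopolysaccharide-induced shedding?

The reagent to question first is the lipopolysaccharide. Ordinary HEK 293 cells lack a functional TLR4/MD-2/CD14 receptor system, so even 1 µg/ml should do essentially nothing. Your treated sample is effectively a second vehicle sample. These cells do have ADAM proteases, and abundant CADM1 can undergo basal cleavage, accumulating fragment well before the one-hour treatment. Whether they reproduce the macrophage preference for v8/9 matters less than this missing response.

Cleavage during lysis is possible if your inhibitor mix lacks a metalloprotease inhibitor, but basal shedding is the likelier source of a single juxtamembrane terminus. The cytoplasmic tag is unlikely to move an extracellular cut.

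You can conclude that overexpressed v8/9 is cut constitutively within the exon 9 segment in HEK 293 cells. The matching termini do not show that lipopolysaccharide-induced shedding uses that bond. It is a good candidate, but induced and basal shedding can involve different proteases and sites. Sequence the tagged fragment from stimulated Raw 264.7 cells, or from HEK cells supplied with TLR4, MD-2 and CD14, after confirming that treatment increases ectodomain release and fragment abundance. Then test whether mutating the site blocks induced shedding in macrophages.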